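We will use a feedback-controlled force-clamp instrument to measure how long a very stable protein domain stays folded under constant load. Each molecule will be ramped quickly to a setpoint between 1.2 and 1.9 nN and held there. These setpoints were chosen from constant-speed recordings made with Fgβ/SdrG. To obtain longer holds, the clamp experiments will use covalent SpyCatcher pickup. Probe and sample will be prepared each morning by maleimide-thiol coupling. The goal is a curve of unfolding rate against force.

The setpoints are provisional until covalent tethers have been shown to reach them. Removing the reversible bond leaves the anchors to decide when a tether fails, and their strength depends on their past. With Fgβ/SdrG, an anchor can be stretched many times, encouraging hydrolysis that opens and stabilizes its succinimide ring. A covalently captured molecule meets its only ramp with that ring probably still closed. The accessible force may thus shrink. This account is inferred and rests on little direct evidence, so the plan checks it.

1. Map the connections from probe to sample, and record any prior hydrolysis or loading of each adduct. Either untreated end can cut a hold short.

2. Using the existing cantilevers and deflection range, pull a pilot set to failure with each handle. Anticipate lower top forces with SpyCatcher, without assuming a particular difference.

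3. Discard traces with multiple tethers or an incorrect unfolding fingerprint.

4. Match loading rates before comparing the handles. In a controlled force ramp, use the measured force increase per second. At constant speed, multiply retraction speed by the final slope of force against piezo displacement. Summarize by median and 90th percentile, as the largest value depends on sample size.

5. Repeat the covalent pilot after exposing both conjugated surfaces to mildly alkaline buffer, and confirm that the domain's folding is unaffected. Stronger tethers point to the closed ring. Otherwise, suspect unfinished hydrolysis or a different weak connection.

6. Retain only setpoints that tethers regularly reach and hold. For higher ones, return to Fgβ/SdrG, or validate either maleimide-free anchors at both ends or a preliminary hold below the rupture force.

7. In the rate fits, treat detachment before unfolding as a censored observation at that setpoint. A tether lost during the ramp supplies no lifetime there, and supports no stability claim beyond the force it attained.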